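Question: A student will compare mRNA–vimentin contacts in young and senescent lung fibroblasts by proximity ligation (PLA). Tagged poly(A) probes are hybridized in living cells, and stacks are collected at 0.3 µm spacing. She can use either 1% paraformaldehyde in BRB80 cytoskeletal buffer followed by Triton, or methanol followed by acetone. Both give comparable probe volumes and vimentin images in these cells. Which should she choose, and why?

Model answer: Fear that methanol will wash out the RNA can be put aside, given the comparable probe volumes.

The two options appear tied, but on measurements other than the one she will report. When an assay adds further steps to ordinary labeling, treatments that label equally well can differ in how well those steps proceed.

PLA requires two antibody-bound reagents to meet, followed by ligation and amplification. For poly(A)+ mRNA and vimentin, 1% paraformaldehyde produces less of this signal, and the reassuring choice of a cytoskeletal buffer does not restore it. Crosslinks may mask epitopes or interfere with the reaction, but neither explanation has been tested. With the first option she risks undercounting in both populations and overlooking a difference between them.

She should take methanol and acetone. Once hybridization has taken place in the living cell, the protein partner should govern fixation. Following 15 minutes in growth medium, she should use methanol for 10 minutes and acetone for 2, conventionally undiluted at −20 °C, then wash three times in PBS.

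The advantage rests on narrow evidence, and its size in her cells must be measured. She should compare puncta per probe volume in roughly 30 cells per method, and repeat the experiment. For each method, untagged probes should give about 0.2% overlap or less, and 4 hours in 6 mM acrylamide should nearly abolish the PLA signal.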